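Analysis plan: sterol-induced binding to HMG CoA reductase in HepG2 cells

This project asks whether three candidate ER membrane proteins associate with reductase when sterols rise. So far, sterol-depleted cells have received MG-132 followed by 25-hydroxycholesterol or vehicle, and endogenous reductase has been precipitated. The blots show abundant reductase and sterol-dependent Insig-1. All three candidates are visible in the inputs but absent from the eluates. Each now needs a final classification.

Classifying these candidates as nonbinders could discard a real partner. MG-132 can preserve reductase and raise bound Insig-1 while lowering bound UBIAD1, so our controls cannot validate a negative. Support for this effect is limited, and its frequency is unknown. We will therefore check directly, recording the candidates meanwhile as undetected under proteasome inhibition.

1. Deplete sterols for 16 hours in 10% lipoprotein-poor serum with 10 µM compactin and 50 µM mevalonate.
2. Give vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C without MG-132, geranylgeraniol or extra mevalonate. This is the essential pair. Confirm the timing in an inhibitor-free pilot, and add dishes if bait is scarce.
3. Run a second pair alongside, pretreated for one hour with 10 µM MG-132.
4. Lyse cold in 1% digitonin with protease inhibitors and precipitate, using sterol-treated lysate for control IgG.
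5. Divide each background-subtracted partner band by precipitated reductase.

We will accept a negative only if the candidate is undetected in both pairs and sterol increases both Insig-1 and UBIAD1 in the uninhibited pair.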